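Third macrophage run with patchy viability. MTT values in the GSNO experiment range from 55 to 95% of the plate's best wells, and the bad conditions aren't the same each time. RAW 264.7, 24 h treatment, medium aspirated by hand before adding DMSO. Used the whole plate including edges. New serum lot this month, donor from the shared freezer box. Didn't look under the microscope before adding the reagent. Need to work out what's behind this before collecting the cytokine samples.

My best bet is that you're losing cells and formazan during aspiration, with edge evaporation adding to it. When the bad conditions move between runs, handling is likelier than GSNO toxicity. RAW 264.7 cells lift easily when overgrown, and a tip can take crystals with it. Uneven seeding comes next, since they clump and settle quickly.

First, map the raw absorbances from all three runs by well position. A low outer ring suggests evaporation, stripes or gradients suggest seeding or pipetting, and scattered low wells suggest aspiration. Recalculate against the mean of the vehicle wells too, because using the best wells makes everything else look sick.

Then run one test plate. Seed about 10,000 to 20,000 cells per well in the inner 60 wells, remixing often, and fill the perimeter with PBS. Leave it on the bench for 20 minutes before incubating so the cells settle evenly. Give each half vehicle and your GSNO doses, with at least four replicates, and include cell-free GSNO blanks. Look under the microscope before adding MTT and again after aspiration. Process one half as usual, and dissolve the other without aspirating by adding an equal volume of 10% SDS in 10 mM HCl overnight. If that half is tight, you have both the cause and the fix. WST-8 or resazurin would also avoid aspiration.

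Serum and donor could explain shifts between runs, but hardly scatter among replicates. Still, make GSNO fresh, protect it from light and check its concentration at 335 nm (extinction coefficient about 920 per molar per cm). If untreated cells look spread, vacuolated or sparse, compare serum lots and measure baseline TNF, then try a fresh, mycoplasma-negative vial.

I'd collect cytokines once vehicle replicates agree within about 10% and your doses retain roughly 90% viability. If a reproducible drop remains, check it by LDH release or cell counts, since NO can lower metabolic readouts without killing cells.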